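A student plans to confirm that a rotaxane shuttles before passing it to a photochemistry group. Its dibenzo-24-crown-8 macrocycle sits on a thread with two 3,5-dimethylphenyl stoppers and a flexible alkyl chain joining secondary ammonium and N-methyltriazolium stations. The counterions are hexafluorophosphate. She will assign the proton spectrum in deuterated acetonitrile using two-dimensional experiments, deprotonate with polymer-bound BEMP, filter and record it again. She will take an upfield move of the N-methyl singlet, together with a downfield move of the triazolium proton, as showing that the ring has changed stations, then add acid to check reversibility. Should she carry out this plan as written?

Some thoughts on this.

My first concern is whether the ring could leave the thread once deprotonation removes its best binding site. However, 3,5-dimethylphenyl groups are large enough to retain dibenzo-24-crown-8 at room temperature. Dethreading would also leave the triazolium uncomplexed, much as it was at the start, so it would not produce the shifts she expects.

Could deprotonation alone move those signals while the ring stays put? The stations are separated by an alkyl chain, so the effect of losing the charge should be small at the triazolium. Ion pairing can shift an acidic ring proton, but hexafluorophosphate binds weakly and acetonitrile is polar. The flexible chain might fold and bring the triazolium against the crown, although with only a neutral amine behind it, little would stop the ring from sliding onto the cation. Opposite shifts are what I would expect from encirclement, with hydrogen bonding to the crown oxygens deshielding the triazolium proton and the benzo rings shielding the methyl.

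Next I wonder whether she could miss real movement. The crown makes the ammonium unusually hard to deprotonate, but BEMP should be strong enough, and incomplete conversion would show as residual starting material in a spectrum she has already assigned. Base might also exchange the triazolium proton for deuterium. That would weaken one peak without faking a shift, and the methyl and neighbouring methylene signals would still report the ring's position. Filtering off the resin limits that exposure, while adding acid tests for decomposition or other irreversible change.

I am fairly confident that none of these possibilities undermines her interpretation. She should carry out the plan as written.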